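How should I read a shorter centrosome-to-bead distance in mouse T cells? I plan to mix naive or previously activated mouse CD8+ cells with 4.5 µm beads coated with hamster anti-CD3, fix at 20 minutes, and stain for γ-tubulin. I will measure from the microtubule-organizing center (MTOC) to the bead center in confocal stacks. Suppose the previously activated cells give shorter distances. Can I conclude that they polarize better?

You first need to know whether the beads are outside the cells. Jurkat cells and primary human T cells can engulf anti-CD3 beads, and an enclosed bead can lie near the MTOC without any polarization toward a surface synapse. Distance cannot separate those arrangements. For your mouse cells, treat this as a risk and test both populations.

1. Fix at your planned 20 minutes, using the same bead coating as in the main experiment.
2. Before permeabilizing, add a fluorescent secondary that recognizes your hamster antibody. Exposed beads will label, while enclosed beads stay dark. Free beads are your positive control.
3. Add a membrane or actin stain, permeabilizing as needed for actin and γ-tubulin, and collect z-stacks.
4. Classify 50–100 contacts per population as external, deeply wrapped or enclosed.
5. If uptake is rare and similar in both populations, measure distances only for confirmed external beads and report the exclusions. With human cells and beads of this size, a workable cutoff is less than 4 µm from the bead center. Check that it suits your cells, especially if the populations differ in size.

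If uptake is common or unequal, discarding those cells could leave you comparing unrepresentative subsets. In that case, stimulate on glass coated with anti-mouse CD3, which cannot be engulfed. Fix, stain, and take stacks of random fields, scoring every cell until you have at least 70 per population. Count a cell as polarized when both xz and yz views place its MTOC centrally and at the glass. Set any numerical cutoff using a non-activating adhesive surface, and consider reporting MTOC height divided by cell height, since spreading flattens cells.

Conclude that one population polarizes better only if the difference holds with beads that pass this check, or on the flat surface.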